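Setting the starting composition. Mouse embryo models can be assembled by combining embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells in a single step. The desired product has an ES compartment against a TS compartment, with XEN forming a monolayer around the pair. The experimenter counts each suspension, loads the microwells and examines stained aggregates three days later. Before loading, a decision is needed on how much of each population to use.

Supply XEN sparingly. Although a generous dose seems likely to improve the coat, XEN outcompetes TS for attachment to ES. The correct architecture depends on there being too few XEN cells to surround ES during the first day. Around five leave an opening, while around ten can exclude TS.

Use five or six ES and twelve to sixteen TS cells, and titrate XEN around four or five. Judge each dose by direct ES–TS contact and day 3 coverage of both compartments. Not all laboratories see this dependence, so include a ten-cell condition to test it locally.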